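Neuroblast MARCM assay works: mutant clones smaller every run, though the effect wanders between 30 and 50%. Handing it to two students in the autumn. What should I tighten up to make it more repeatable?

Tighten the timing first, because control and mutant clones diverge as they grow, so a variable interval changes the percentage. That said, 30 to 50% in the same direction every run is a healthy assay, and some of that spread will be sampling noise.

Collect newly hatched larvae over two to four hours, keep about 40 per vial on the same food at 25°C, and fix both the age at heat shock and the hours until dissection. Keep your current shock conditions, but use a circulating water bath with vials submerged to the same depth.

Next, write down the scoring rules: which region and lineage type count, and how to handle merged clones or those lacking a neuroblast. A few type II or mushroom body clones can shift a mean considerably. Count cells if you can, score blind, and run the FRT control every time. About ten brains per genotype in each of three runs is a sensible standard, averaging per brain and including run in the analysis.

Count clones in unshocked siblings too, because central brain neuroblasts can silence GAL80, giving green but heterozygous lineages that dilute the effect. If possible, verify genotype by antibody or a GAL4-independent marker, and never drop a clone for looking normal.

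Before autumn, plot the control and mutant means from your old runs. If the controls wander, look at staging and food. If only the mutants do, suspect induction age and perdurance, or a varying share of false clones. Then have both students score the same 20 archived clones until they agree within about 10%, and do one full run alongside you.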